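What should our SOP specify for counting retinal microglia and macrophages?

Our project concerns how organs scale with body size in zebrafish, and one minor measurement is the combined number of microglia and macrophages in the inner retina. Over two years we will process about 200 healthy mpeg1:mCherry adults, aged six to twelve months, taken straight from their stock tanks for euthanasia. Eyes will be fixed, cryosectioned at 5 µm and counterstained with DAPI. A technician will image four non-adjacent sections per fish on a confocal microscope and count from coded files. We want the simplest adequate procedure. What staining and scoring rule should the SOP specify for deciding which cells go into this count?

Counting mpeg1-positive cells as macrophages is a convention established in embryos and larvae. It works there because little else expresses the reporter, the fluorescence is easy to see, and cells can be told apart. We should check that those things hold in sections of adult retina.

Specificity is the obvious worry, since mpeg1 also labels some B cells in adults. That would matter in skin, gut or kidney, but healthy neural retina sits behind a blood barrier and should hold very few lymphocytes. Our fish come straight from stock, with no injury to draw them in. Circulating cells will lie mainly in the choroid and the vessels on the vitreal surface, which an anatomical boundary excludes. Nor do we need a microglial antibody such as 4C4, because we want microglia and macrophages together.

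Visibility should also be adequate. mCherry generally survives ordinary paraformaldehyde fixation and cryosectioning, and the strongest autofluorescence comes from the photoreceptors and pigment epithelium, outside our region. Antibody amplification would add work on 800 sections, mostly to reveal fine processes that we aren't measuring.

Telling cells apart is where sections really differ from whole larvae. At 5 µm, one branched cell can leave several disconnected red fragments, so counting every spot would confuse branching with number. Requiring a nucleus solves that, and confocal imaging lets us distinguish a nucleus inside a labelled cell body from a neuron's nucleus beside a process. Non-adjacent sections keep us from counting it twice, and coded files already protect borderline calls from knowledge of fish size.

We should specify native mCherry fluorescence with DAPI and no antibody staining. Count one cell for each DAPI-positive nucleus enclosed by an mCherry-positive cell body, whatever its shape, between the inner limiting membrane and the outer edge of the inner nuclear layer. Fragments without a nucleus and cells in vessels or vitreous do not count. We can be confident this is adequate for healthy adults.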